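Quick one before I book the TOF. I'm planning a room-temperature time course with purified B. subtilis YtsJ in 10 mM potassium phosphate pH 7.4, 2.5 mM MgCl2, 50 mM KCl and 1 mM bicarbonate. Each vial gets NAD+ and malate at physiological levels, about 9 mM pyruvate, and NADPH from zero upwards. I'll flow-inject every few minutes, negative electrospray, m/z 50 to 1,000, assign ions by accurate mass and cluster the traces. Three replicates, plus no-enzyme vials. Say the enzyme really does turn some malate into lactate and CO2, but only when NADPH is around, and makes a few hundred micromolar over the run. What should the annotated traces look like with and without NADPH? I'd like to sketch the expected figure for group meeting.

If I imagine this figure turning out wrong despite clean no-enzyme vials, I first suspect the lactate assignment at m/z 89.024. Accurate mass cannot separate lactate from glyceraldehyde, dihydroxyacetone or 3-hydroxypropionate. But an impostor would have to accumulate only with enzyme and NADPH, and I see no plausible route to those from purified YtsJ and these substrates. Any contribution from malate fragmenting in the source would be present from the start and would not rise.

Next I wonder whether 9 mM pyruvate could hide the product. Its M+2 isotopologues amount to roughly 0.6%, or 60 µM, near m/z 89.013. Separating that from lactate takes a resolving power of roughly 10,000, within reach of a modern TOF, and even unresolved it would be a steady background below the expected product. The salts will suppress ionization, but fairly constantly, so a few hundred micromolar should show. A lactate spike into the full mixture would confirm that.

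Finally, could NADPH simply reduce pyruvate to lactate? That would give the same ion, so proving the carbon source would take labelled malate. It doesn't change the sketch under the stated assumption.

I would draw lactate rising from a small baseline with NADPH, faster at higher NADPH until the effect saturates, and staying flat without NADPH or enzyme. Malate at m/z 133.014 should fall correspondingly, though only modestly if it starts at several millimolar. Pyruvate at 87.009 should look nearly flat, and CO2 lies below the scan range. The conversion consumes no net NADPH, although ordinary malic enzyme activity may shift the cofactor traces and consume some malate even without it.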